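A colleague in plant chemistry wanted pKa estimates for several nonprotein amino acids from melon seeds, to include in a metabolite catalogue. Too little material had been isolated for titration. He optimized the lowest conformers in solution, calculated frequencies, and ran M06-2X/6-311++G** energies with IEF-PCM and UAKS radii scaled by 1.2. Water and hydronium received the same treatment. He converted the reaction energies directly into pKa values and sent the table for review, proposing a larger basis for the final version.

The geometries, thermal corrections and computed reference are sound choices, but the single points should be repeated with a different solvent treatment. With these cavities and no calibration, IEF-PCM can overestimate pKa by around two units. A table shifted in this way may still look entirely plausible.

Some of the solute's electron density lies outside the cavity, especially in the anions and zwitterions, and continuum variants differ in how they deal with it. The older D-PCM, with explicit compensation for that escaped charge, appears to remove much of the upward bias. He can expect the typical error to shrink by roughly half a unit to a unit. Changing to D-PCM without the compensation would forfeit that gain.

He should reuse his geometries in Gaussian 09 with this route:

`M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`

The PCM section after the coordinates must contain `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4`. Each log should show the compensation as well as cavitation, dispersion and repulsion contributions. Water and hydronium must be rerun too, since mixing models or inserting experimental solvation energies can spoil error cancellation.

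After adding his thermal corrections, he should form ΔG for HA + H2O → A⁻ + H3O⁺ and take pKa = ΔG/1.364 − 1.74. This assumes kcal/mol, 298 K and 1 M for every species.

I would drop the larger basis. It tends to raise the values further, probably because the UAKS radii were tuned with small bases.

Before releasing the catalogue, he should confirm that water autoionization gives about 15–16 from pKw = ΔG/1.364 − 3.48. The recommendation has a narrow basis in amino acid chemistry, so he should also run measured compounds resembling his own and examine the signed errors for each group. The entries should carry uncertainties of about one unit for backbone carboxyls, two for amines and three for side chains.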